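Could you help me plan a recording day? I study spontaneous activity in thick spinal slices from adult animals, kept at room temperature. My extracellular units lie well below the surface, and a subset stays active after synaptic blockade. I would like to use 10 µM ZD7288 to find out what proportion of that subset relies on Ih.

Most people would start with a 10–20 minute application, which can leave enough Ih to make dependent cells seem resistant. Budget for 90 minutes instead, measuring firing over the closing five, because near-total block can take 70–90 minutes in such tissue. This is only a lightly supported starting point. If you can patch, first track Ih during wash-in, matching your recording depth, temperature and perfusion rate. Calculate the fraction of baseline current lost, and schedule your firing measurement for when that fraction settles close to one.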